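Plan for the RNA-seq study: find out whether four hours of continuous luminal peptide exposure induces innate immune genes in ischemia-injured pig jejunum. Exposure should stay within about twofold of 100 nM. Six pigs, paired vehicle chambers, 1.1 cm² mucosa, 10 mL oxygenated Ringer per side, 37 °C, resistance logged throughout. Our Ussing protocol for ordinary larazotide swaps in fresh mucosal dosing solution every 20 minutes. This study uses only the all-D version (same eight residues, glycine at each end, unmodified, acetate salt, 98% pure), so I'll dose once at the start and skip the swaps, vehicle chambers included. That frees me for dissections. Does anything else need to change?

The 20-minute swaps replace peptide that the mucosa destroys, so dropping them requires the all-D version to stay above roughly 50 nM for four hours. With first-order loss, that means a half-life of at least four hours in contact with injured jejunum.

Absorption is unlikely to threaten this, since 1.1 cm² of tissue should pass little of an octapeptide out of a 10 mL reservoir. Oxygenation continues without swaps, and resistance will reveal gross deterioration. Mucus and secretions will accumulate, but they will do so in the paired vehicle chambers too.

Proteolysis is harder to dismiss. D residues generally resist mammalian peptidases, but glycine is achiral and has no D form. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, so the all-D version begins with exactly the same free amino group and Gly-Gly bond as the parent. It also ends in an unprotected glycine. Jejunal brush border is rich in exopeptidases, and ischemic tissue sheds cells and enzymes into a bath that would now never be replaced. Neighboring D residues may slow terminal trimming considerably, but that does not establish a four-hour half-life, and each chamber holds only one nanomole.

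If trimming occurs, resistance could look reasonable, the vehicles could behave, and the libraries could be excellent, while the tissue actually receives a fading dose and a growing mixture of fragments. An absence of immune induction would then say little about continuous exposure. The 98% purity describes only the starting material, and none of the planned measurements would expose the loss.

Before committing six pigs, run a single-dose pilot on injured jejunum under the intended conditions, measuring intact peptide by LC-MS in promptly quenched mucosal samples at zero, one, two and four hours. This also captures any loss to chamber surfaces. If the concentration stays above about 50 nM, dose once and use the time for dissections. If it falls below that, retain swaps in both peptide and vehicle chambers, at the longest interval the measured decay allows.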